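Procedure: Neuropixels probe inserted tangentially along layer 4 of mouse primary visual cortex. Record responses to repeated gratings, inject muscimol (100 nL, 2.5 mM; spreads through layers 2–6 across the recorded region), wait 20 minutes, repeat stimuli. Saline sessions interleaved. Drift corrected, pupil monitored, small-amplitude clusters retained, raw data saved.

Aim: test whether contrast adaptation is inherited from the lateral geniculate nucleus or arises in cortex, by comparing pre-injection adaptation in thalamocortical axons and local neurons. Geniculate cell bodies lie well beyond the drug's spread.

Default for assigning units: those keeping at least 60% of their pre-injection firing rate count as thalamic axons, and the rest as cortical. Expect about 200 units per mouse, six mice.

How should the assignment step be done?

Let's start with a spike in a geniculate cell and see what has to happen for it to be labelled thalamic. It travels to layer 4, gets picked up and sorted, and must keep arriving at 60% of its old rate after muscimol. Could we lose it at the probe? Drift is corrected and small clusters are kept, and saline sessions will show what the injection and elapsed time do. The pupil gives us a handle on arousal.

But what sets its rate in the first place? The cell body is beyond the drug, yet some of its inputs are not. Muscimol reaches layer 6, which excites the geniculate directly and inhibits it through the reticular nucleus. We'd be removing that feedback at the very retinotopic location we're recording, and saline won't reproduce that. Some relay cells could speed up, while others could fall below 60% and be called cortical. Results differ between labs on whether silencing cortex lowers geniculate firing that much, but we can't rule it out.

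Would a few mistakes matter? Axons are probably a minority of those 200 units, so we could lose a good share. Worse, the ones lost would be those most dependent on cortical feedback, which may adapt differently. Comparing only pre-injection responses doesn't rescue us, because the labels still come from the drug, and six mice would just repeat the bias. Lowering the threshold would risk admitting incompletely silenced cortical cells.

So we need evidence of identity that doesn't depend on rate, and the saved raw data should provide it. An axon tends to give a brief, small, often triphasic spike that propagates across channels, sometimes followed by a slower synaptic field. A soma gives a more compact footprint around a dominant trough. Width alone would confuse axons with fast-spiking interneurons.

I'd therefore assign units from their pre-injection multichannel waveforms, blind to adaptation, and leave ambiguous ones unassigned. Use continued visually driven firing under muscimol as support for a putative thalamic axon, but never let a rate drop alone make a unit cortical.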